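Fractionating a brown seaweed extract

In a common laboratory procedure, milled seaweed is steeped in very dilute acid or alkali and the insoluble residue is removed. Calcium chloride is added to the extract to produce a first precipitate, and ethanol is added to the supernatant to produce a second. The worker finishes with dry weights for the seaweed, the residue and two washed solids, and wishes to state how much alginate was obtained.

Identify and quantify each solid by its constituent sugars. Mild extractants liberate fucoidan more readily than alginate, and the calcium precipitate may contain more fucose than mannuronic acid. Its weight can overstate alginate severalfold, possibly tenfold or more, although these estimates rest on few measurements and cannot serve as correction factors. Conversely, alginate may remain soluble until ethanol is added.

Hydrolyse samples of all four materials, and an alginate of known composition, in two one-hour stages: 72% sulfuric acid at 30 °C, then 4% at 121 °C. On anion-exchange chromatography, mannuronic and guluronic acids indicate alginate, fucose indicates fucoidan, and glucose indicates laminarin or, in biomass, cellulose as well. Determine ash also.

Divide each uronic acid's mass fraction by its recovery from the known alginate. Their sum, multiplied by 0.907 to remove the water gained in hydrolysis, is the alginate fraction.

Alginate yield (%) = 100 × precipitate mass × alginate fraction ÷ dry seaweed mass.

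Specify raw or pretreated seaweed, and check that the precipitates contain no more of each sugar than extraction removed. Report an unanalysed first precipitate as "CaCl₂-precipitated solids, alginate content undetermined".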